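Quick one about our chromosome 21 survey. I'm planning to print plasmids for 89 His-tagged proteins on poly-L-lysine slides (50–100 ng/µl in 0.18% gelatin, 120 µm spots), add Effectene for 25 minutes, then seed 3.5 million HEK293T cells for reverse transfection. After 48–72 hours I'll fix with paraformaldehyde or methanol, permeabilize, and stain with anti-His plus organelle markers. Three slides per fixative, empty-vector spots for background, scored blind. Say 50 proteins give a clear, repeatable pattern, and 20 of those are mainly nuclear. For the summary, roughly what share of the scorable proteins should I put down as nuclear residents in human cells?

The obvious figure is 20 out of 50, or 40%.

What could undo it is that these are tagged, overexpressed proteins, so some may sit where their native versions don't. To move the figure much, though, that would have to create or erase a mainly nuclear pattern for a sizeable group, mostly in one direction. A His tag is tiny and isn't a nuclear localization signal, and most such signals are internal, so they tolerate a terminal tag. A protein that loses its usual targeting or saturates its binding sites tends to look diffuse, whereas concentrating in the nucleus generally takes import or retention. A few individual calls could be wrong, but each shifts the total by only two percentage points. Your empty-vector spots, two fixatives and blind scoring cover the main staining and scoring artefacts.

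So the simple reading holds for a rough summary. I'd write, "About 40% of scorable proteins (20 of 50, from 89 tested) were predominantly nuclear when expressed with a His tag in HEK293T cells."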